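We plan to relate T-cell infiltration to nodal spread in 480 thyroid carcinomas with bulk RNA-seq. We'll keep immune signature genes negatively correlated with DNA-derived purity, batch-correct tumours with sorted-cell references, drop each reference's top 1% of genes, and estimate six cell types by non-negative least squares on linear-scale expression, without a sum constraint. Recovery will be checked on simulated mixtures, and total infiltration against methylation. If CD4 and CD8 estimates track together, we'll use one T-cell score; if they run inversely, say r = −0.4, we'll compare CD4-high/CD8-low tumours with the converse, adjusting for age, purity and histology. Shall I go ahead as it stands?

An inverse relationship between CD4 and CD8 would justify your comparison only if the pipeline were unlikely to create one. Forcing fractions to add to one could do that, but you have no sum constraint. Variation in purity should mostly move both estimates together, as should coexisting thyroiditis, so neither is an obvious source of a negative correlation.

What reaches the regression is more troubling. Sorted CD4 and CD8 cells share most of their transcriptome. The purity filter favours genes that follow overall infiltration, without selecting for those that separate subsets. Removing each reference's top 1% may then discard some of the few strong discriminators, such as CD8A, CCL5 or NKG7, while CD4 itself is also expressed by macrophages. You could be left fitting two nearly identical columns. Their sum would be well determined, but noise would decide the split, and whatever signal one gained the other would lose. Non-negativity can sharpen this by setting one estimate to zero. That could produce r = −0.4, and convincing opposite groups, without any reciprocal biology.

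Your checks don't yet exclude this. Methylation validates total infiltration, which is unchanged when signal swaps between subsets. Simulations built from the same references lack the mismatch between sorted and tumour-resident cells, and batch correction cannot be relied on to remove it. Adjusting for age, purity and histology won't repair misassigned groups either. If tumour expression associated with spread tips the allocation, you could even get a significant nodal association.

Which genes would do that tipping? On a linear scale, a tenfold larger residual counts a hundredfold, so a handful could decide the split. Your trimming looks only at the references, and a gene that is moderate there but enormous in tumours stays in, pushing the shared signal towards whichever subset fits it better.

That shows the fit is vulnerable, but not that it will fail. Its occasional failure in thyroid carcinoma, and the remedy, are experimental findings, and the evidence for them is limited. If CD4 and CD8 correlate at −0.3 or below, find each tumour's most expressed signature gene, remove the union of those genes from all tumours and references, and refit, repeating until r exceeds −0.3. Add that step before you group tumours or merge subsets. The cutoff is a rule of thumb, and the final correlation is selected by it, so it is no biological finding. If pruning exhausts the discriminating markers, report combined T cells.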